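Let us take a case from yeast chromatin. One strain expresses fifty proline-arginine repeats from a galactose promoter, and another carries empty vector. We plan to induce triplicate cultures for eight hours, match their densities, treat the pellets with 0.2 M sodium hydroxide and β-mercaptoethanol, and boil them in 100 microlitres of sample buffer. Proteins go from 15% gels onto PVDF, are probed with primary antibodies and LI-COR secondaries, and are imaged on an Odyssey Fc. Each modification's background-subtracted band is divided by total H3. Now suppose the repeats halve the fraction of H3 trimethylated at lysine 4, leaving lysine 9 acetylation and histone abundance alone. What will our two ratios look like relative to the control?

I'll start with what each ratio measures. The modification band reflects the amount of H3 multiplied by the fraction carrying that mark, so dividing by total H3 leaves a number proportional to the modified fraction. The antibodies have different affinities, which makes the raw ratios arbitrary, but those constants cancel when I compare the same ratio between strains on the same blot.

My main concern is whether signal scales with the amount of histone. Near-infrared fluorescence involves no enzyme or substrate to exhaust, and the Odyssey Fc has a wide dynamic range, so detector saturation is unlikely. A heavily loaded membrane or limiting antibody could still compress the response. However, matched densities and unchanged histone abundance put total H3 at about the same point on its response curve in both strains, and the same holds for acetylated H3. Only the trimethyl band has to track a change, and hiding a twofold drop would require it to be almost on a plateau. Nothing here suggests that much overloading. Mild compression might turn 0.5 into roughly 0.6, and a short dilution series of control extract would show it.

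I also wonder whether the marks survive extraction equally. Trimethyl-lysine and acetyl-lysine both tolerate brief treatment with dilute alkali, and the alkali and boiling quickly stop the enzymes that remove them. Any difference in cell breakage affects modified and total H3 together, so it largely divides out.

I therefore expect H3K4me3 over total H3 to be about 0.5 times the empty-vector value, and H3K9ac over total H3 to be about 1.0 times that value, with similar total H3 bands in both strains.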